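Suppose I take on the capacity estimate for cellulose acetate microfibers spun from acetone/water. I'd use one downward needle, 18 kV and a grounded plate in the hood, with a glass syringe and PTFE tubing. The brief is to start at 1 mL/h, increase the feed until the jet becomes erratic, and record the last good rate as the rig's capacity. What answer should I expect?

Acetone attacking the feed line is the obvious worry, but glass and PTFE both resist it.

The stopping rule bothers me more. It assumes that all workable settings form one unbroken interval. If liquid is being supplied and dried at the same time, their balance changes with speed, and there could be two workable intervals with a gap between them. A search that ends at the first failure can only report the lower one.

Acetone evaporates readily, so drying at my tip is plausible. I expect the procedure to return a modest rate, and that could understate capacity badly enough to make us buy equipment we don't need.

Ethyl cellulose shows how large the error can be. A 20% low-viscosity solution in 8:2 ethanol/water misbehaves near 10 mL/h, then spins stably from an ordinary needle at 100–150 mL/h. Its cone pulls inside, and it makes porous, bead-free microfibers that are more regular than those at 1 mL/h. Outrunning tip drying is probably the reason. With another polymer and solvent, that gives me only a suspicion, and my fast jets may simply land wet.

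I'll amend the brief to cover 1, 10, 30, 60, 100 and 150 mL/h, pump pressure permitting, and judge by the deposit even if the cone is out of sight. Each ten-minute sample gets vacuum-dried, weighed and examined by electron microscopy. A second window should show up as repeatable, steady jetting with separate, bead-free fibers. Only if none appears will I report the lower limit as our capacity.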